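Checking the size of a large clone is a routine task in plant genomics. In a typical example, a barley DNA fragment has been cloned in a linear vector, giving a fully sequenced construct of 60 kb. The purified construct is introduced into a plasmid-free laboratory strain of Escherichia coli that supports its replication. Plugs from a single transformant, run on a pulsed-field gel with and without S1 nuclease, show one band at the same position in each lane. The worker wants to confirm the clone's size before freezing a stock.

Read this band directly against a linear size standard. Matching bands call for more investigation when the cells have an unknown plasmid content, because a large circle may remain in the untreated well and then run with a similarly sized plasmid after S1 opens it. In this example, the host began without plasmids and received one defined construct. There is no source for an unrelated circle, and the vector's topology is already known.

The size check proceeds in five steps.

1. Inspect the run. The markers should be sharp and should bracket the band, and the band should lie clear of the compression zone. If the region around 60 kb is poorly resolved, adjust the switch times and run another slice.

2. Measure the distance from the well to the centre of each nearby marker band. Plot size against distance, using only markers from the same gel, since mobility changes with running conditions.

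3. Measure the construct's migration in the untreated lane and interpolate its size. A linear construct needs no treatment to be compared with linear markers, and its unchanged position after S1 is expected.

4. Compare the estimate with the sum of the vector and insert lengths. Accept agreement within the resolution of the gel. A clearly smaller band suggests a deletion, and an additional smaller band suggests that part of the culture carries a deleted derivative. In either event, pick another transformant and repeat the check.

5. Record the estimated size, marker and running conditions, and freeze the stock from the culture that was tested.

If the band runs near 60 kb, report that the transformant carries the construct at its expected size. This conclusion concerns overall length, since point mutations and small deletions are below the gel's resolution. Replicon-specific probes and a separate topology digest are unnecessary for this purpose.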